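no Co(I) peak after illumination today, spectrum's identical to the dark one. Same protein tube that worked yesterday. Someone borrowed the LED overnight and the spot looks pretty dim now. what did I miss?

The LED is almost certainly delivering too little light. An unchanged dark spectrum means the sample hasn't photolysed, whereas Co(I) that formed and then oxidised would leave Co(II) or Co(III). Check these in order:

- The settings may have changed. Restore the current, select continuous mode and confirm that you have the same LED head and power supply. Ask the borrower what they adjusted.
- The optics may have been disturbed. Remove any added filter, reseat the fibre or lens, and restore the distance so that the spot covers the liquid the spectrometer reads.
- The LED or fibre may be damaged. If it's still dim at the right settings, swap the fibre, then try another source of the same colour.

The quickest test is a power meter at the cuvette position. Without one, illuminate about 30 µM free methylcobalamin or adenosylcobalamin in aerated buffer, where a band near 350 nm should grow within minutes. If that converts readily but the protein doesn't, try a fresh aliquot.

Today's sample should still be usable if it has stayed sealed, cold and dark. A bright white lamp held close will do as a stopgap, and it beats a long, dim exposure, during which Co(I) can decay as it forms. Once it works, record the current, distance and power, and tape the mount in place.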